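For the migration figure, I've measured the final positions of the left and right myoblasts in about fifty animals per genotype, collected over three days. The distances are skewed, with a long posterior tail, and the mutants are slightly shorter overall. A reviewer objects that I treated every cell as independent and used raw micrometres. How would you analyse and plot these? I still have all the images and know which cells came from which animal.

The reviewer is right on both counts, and your existing images should be enough. Express each position as a fraction of the distance between two fixed landmarks spanning the route, ideally measured blind, so shorter animals don't masquerade as migration defects.

Fit a mixed model with genotype, side and day as fixed effects and animal as a random effect, checking for a genotype by side interaction. If residuals remain badly skewed, bootstrap the difference in medians, resampling whole animals within each day and genotype. Report effects with 95% confidence intervals and n as animals.

Plot every cell along the normalised axis, with left and right separate, colours for days and medians marked. Keep the tail, since it may be the phenotype, and put raw distances and body lengths in the supplement.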